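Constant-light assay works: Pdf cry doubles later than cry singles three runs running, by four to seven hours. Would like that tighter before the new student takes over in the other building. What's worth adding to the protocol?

I'd specify the light first, since it's the likeliest thing to change between buildings. The doubles still see light through their eyes, and their phase in LL can move by hours with intensity while cry singles barely shift. Your delay is solid under your lighting, but brighter light could remove or reverse it. Run both genotypes at roughly 30, 300 and 1,000 lux, ideally twice, and report "later at X lux" unless the direction holds throughout. The protocol should also fix these details:

- Record the lamp type and measured intensity at each monitor position, and match the current values to within about 10% using the same meter and lamp type.
- Score LL day two every time, because the doubles' rhythms fade within days and a period difference changes the gap daily. Use one script, with fixed smoothing and exclusion rules, and report per-fly peaks and the difference in circular means with its confidence interval.
- Keep the current temperature within half a degree and humidity around 60 to 70%, with a logger beside the monitors.
- Load 32 males per genotype, two to five days old, in wax-sealed tubes of fresh food. Entrain for four full LD days and always start LL at the same point.
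- Interleave genotypes within monitors, include cry singles in every run, and use verified stocks in a matched background.

Before changing anything, rescore the three runs identically, which may remove some of the spread. If their intervals overlap broadly, four to seven hours may just be sampling noise, and more flies will help most. Then have the student split one batch between both buildings in the same week, with an annotated actogram as a scoring reference.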